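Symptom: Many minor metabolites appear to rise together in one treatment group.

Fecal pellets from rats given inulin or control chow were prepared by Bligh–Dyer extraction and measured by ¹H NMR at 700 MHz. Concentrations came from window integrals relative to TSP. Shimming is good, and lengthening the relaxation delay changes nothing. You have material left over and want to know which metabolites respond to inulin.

Likely cause: This pattern can arise when extraction leaves broad, variable signal beneath the peaks, probably from macromolecules. Each integral gains background height times window width, so weak peaks suffer most. Normalization cannot cancel this addition.

Diagnosis: Superimpose the spectra at one scale and enlarge 1–5 ppm. Look for fanning baselines and group differences between peaks.

Remedy: Preferably, rinse 3 kDa filters ten times to clear glycerol, spin all aqueous samples at 14,000 × g for 30 minutes at 4 °C, and reacquire. Otherwise, proceed as follows.

1. Filter matched aliquots from both groups.
2. Set n = W/(Hz per point), beginning with W = 175 Hz.
3. For each phased, unfiltered spectrum, compute z(i) = y(i) − min[y(i−n), …, y(i+n)]. Subtract the mean of the signal-free first sixteenth of z.
4. Try several widths, and use the one closest to the filtered baselines for every rat.
5. Exclude the widened water region and integrate again.

Verification: Fanning should vanish. Accept differences that persist at neighboring widths and in filtered aliquots. Evidence for absolute accuracy is thin, so confirm key concentrations by standard addition.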